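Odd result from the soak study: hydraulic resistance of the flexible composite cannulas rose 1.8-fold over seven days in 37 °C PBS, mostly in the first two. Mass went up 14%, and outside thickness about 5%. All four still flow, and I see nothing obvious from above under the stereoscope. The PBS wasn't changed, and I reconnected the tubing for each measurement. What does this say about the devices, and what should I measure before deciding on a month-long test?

The walls have most likely absorbed water and swollen inward. A 1.8-fold rise needs only about a 14% loss of diameter, or 18% of height in a flat channel, easily missed from above. The early slowing suggests they're approaching equilibrium.

First flush with fresh, filtered, degassed PBS and remeasure at a fixed temperature, since recovery would implicate bubbles or deposits. Reconnect one several times to check fitting scatter. Then compare wet cross-sections of a soaked and an unsoaked cannula for narrowing or delamination. If your composite softens a lot when wet, also look for a sagging roof, which can stick to the floor and may call for a narrower channel. Dry one to constant mass, as a net loss suggests leaching or degradation.

Go ahead with the month if resistance holds steady for several more days and the swollen value is acceptable. Leave the fittings attached and change the PBS twice weekly.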